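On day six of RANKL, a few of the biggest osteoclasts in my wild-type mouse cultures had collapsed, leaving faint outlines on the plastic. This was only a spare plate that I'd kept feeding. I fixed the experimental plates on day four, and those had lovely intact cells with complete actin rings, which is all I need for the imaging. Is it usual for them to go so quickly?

Yes, that's entirely usual. Mouse osteoclasts on plastic typically form around days three to five of RANKL and die within a day or two of reaching full size, even with regular feeding. The biggest tend to go first, and the faint outlines are the remnants they leave behind. Your day four plates, with intact cells and complete actin rings, were fixed at the right time, so go ahead with the imaging.

A few things are worth keeping in mind:

- Store the fixed plates in PBS at 4°C, sealed so they don't dry out and protected from light if stained. Image phalloidin within a few days if you can, because the signal gradually weakens.
- Keep day four as your planned endpoint, but look daily from day three. A new lot of RANKL or serum, or a different seeding density, can move the peak by a day.
- When comparing genotypes, fix them together before either starts collapsing. A faster culture can otherwise appear to have made fewer osteoclasts simply because they have already died.
- If you later need a longer experiment, such as a resorption assay, use bone or dentine slices, where cultures generally last longer, and replace the M-CSF and RANKL every two days.

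Your spare plate has usefully shown you where the window closes under your conditions.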